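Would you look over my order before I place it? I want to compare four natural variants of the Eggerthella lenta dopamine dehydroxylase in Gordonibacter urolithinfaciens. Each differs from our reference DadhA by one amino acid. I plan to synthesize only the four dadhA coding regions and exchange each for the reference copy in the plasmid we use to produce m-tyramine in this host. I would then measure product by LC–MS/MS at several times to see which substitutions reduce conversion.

The four coding regions are all you need. Small orders cause trouble when the subunits and regulators are the only genes going into G. urolithinfaciens, because the dopamine enzyme is inactive there without its accessory genes. Your destination plasmid already produces m-tyramine in that host, so the necessary support is in place, and exchanging dadhA leaves it there.

Make each replacement without altering the flanking DNA, and sequence the finished plasmids. Introduce them into the same recipient stock, along with the reference plasmid and empty vector. Grow several independent transformants of each anaerobically, using the same starting density and dopamine concentration, and include the donor strain as a positive control.

Quantify m-tyramine against a standard and record culture density at every time point. Compare the variants with the reference while product is still accumulating, since a slower variant may catch up once the dopamine runs out. Go ahead and order the four dadhA variants as planned.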